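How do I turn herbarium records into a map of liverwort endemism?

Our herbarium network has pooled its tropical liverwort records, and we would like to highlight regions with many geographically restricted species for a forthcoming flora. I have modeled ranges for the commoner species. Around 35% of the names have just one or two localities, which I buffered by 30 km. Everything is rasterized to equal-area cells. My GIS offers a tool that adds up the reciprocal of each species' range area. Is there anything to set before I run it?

Best answer: Yes. Add 60,000 km² to every range area before taking the reciprocal, and then tune that number.

A liverwort collected once usually grows well beyond the spot where it was found. Your tool would treat its 2,827-km² buffer as the entire range and weight it 53 times as heavily as a species spanning 150,000 km². One specialist's productive holiday could then outrank a real center of endemism. With the addition, the ratio is about 3.3. The constant looks huge beside a buffer, but it has to be comparable to the ranges these plants might actually have. A minimum area near the buffer size barely helps.

To make the map, do the following.

1. Leave all species in, and compute 1/(A + c) from each range area A.

2. Add up the values in each cell and highlight, say, the upper 10% of land area.

3. Make panels for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Use the whole spread, because several small constants can agree simply by sharing the same flaws.

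4. Moving upward, stop at the first panel where the scattered dots around collecting localities have mostly gone but compact, well-studied centers are still visible. Beyond that, you drift toward a species count. Tell readers which regions come and go between panels.

5. Inspect a smoothed map of specimen density beside it. To estimate its remaining influence, train a random forest on log rarity, using density, climate, elevation, biogeographic realm and the rarity of better-known plants as predictors. Tune it with spatial cross-validation, then predict with maximum density in all cells. A sizeable part of your highlighted area may drop out, and newly appearing areas are places to collect.

The suggested constant was picked by eye for another group and is unverified for liverworts, so let your panels decide.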